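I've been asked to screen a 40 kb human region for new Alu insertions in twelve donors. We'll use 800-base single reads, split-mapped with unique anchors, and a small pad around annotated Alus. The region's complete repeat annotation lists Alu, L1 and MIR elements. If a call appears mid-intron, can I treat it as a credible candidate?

I'm relying on a narrow mask of one repeat family. That fails when related sequence goes unmasked, or when evidence stretches past the mask's edge, because existing copies then pass for new ones.

In genome-wide Alu searches, this means excluding calls within 200 bp of 7SL RNA, Alu's ancestor, and keeping pair-only calls a fragment length from reference Alus. But my region has no 7SL annotation, and I have no pairs. Long, anchored split reads locate a junction regardless of fragment length, so a wide mask would only hide real insertions.

Yes, the call would be credible. I'll keep the small pad and confirm it by the usual PCR.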